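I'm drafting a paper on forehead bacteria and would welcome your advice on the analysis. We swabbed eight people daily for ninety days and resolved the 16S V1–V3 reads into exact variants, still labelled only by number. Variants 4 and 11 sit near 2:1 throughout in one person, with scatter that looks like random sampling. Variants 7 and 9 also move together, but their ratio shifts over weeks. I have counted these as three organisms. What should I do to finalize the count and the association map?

Those four variants could represent two, three or four organisms, and either of your calls could reverse. Variants 4 and 11 might be unrelated residents of the same follicles, tracking too closely for your reads to distinguish. Variants 7 and 9 might share cells, with the shift caused by strains that differ in how many copies of each they have. Here is my plan.

First, treat covariation as a way of picking candidates. Within each person, confirm it in read counts and in proportions, as depth and normalization can each produce spurious agreement.

Second, put names to the numbers using a curated database, preferably one for skin, and align each pair to get its identity.

Third, and most important, download whole genomes for both assigned taxa and their neighbours. BLAST both variants against them all, and tabulate each variant's best full-length hit and its position in every genome. You need all the rRNA copies, so a collection offering one sequence per species will not do.

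Fourth, decide from that table. If 7 and 9 both match perfectly at different loci in a single genome and covary tightly, count them once and mention possible strain turnover. If 4 and 11 each fit a different taxon and fit the other's genomes badly, count them twice despite the 2:1 ratio. "Badly" means well beyond the differences among copies in those genomes, which usually run to about 1% or less. Their link then belongs on your map, as either interaction or shared habitat. Apply both rules to both pairs. Where similar variants never appear in one genome, publish both counts, since collapsed assemblies and unsequenced strains make absence uninformative in many cases.

Finally, test any merge by comparing its read ratio with the genomic copy ratio and scanning for swabs where one member is plentiful without the other. Nobody knows how often this procedure errs, so if the paper hinges on a pair, sequence isolates from that person.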